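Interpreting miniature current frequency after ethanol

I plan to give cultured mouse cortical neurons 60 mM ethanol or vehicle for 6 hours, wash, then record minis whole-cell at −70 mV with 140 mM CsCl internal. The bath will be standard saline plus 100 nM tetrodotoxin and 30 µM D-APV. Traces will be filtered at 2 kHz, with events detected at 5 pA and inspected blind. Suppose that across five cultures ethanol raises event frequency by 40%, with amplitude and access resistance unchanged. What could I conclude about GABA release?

Reading mini frequency as transmitter release comes from the neuromuscular junction, where the events all arise from one transmitter. Cortical neurons receive both glutamate and GABA synapses, so the same logic requires you to separate them. With 140 mM CsCl inside, chloride reverses near 0 mV, making GABA-A currents inward at −70 mV, just like AMPA currents. D-APV blocks only NMDA receptors, so your bath leaves AMPA minis intact.

That contamination is likely to be large. AMPA minis are roughly 10 to 30 pA, well above your threshold, and in cortical cultures they are often at least as frequent as GABA minis. If they made up half the baseline events, an 80% increase in them would give your whole result with no change in GABA. Unchanged amplitude would not exclude this, because the two distributions overlap. AMPA events decay faster, so sorting by kinetics could offer a clue, but dendritic filtering blurs the distinction.

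Noise near the 5 pA threshold is a smaller concern. It would have to be consistently worse after ethanol and survive inspection often enough to add 40% more events. With comparable baseline noise and unchanged access resistance, that is unlikely.

As planned, you could conclude that ethanol pretreatment raises the frequency of mixed miniature currents, but you could not assign the increase to GABA release. Add 10 µM NBQX or 20 µM CNQX to the recording bath, and confirm that gabazine or bicuculline abolishes the remaining events. If the increase persists with unchanged amplitude, it would support more frequent spontaneous GABA release after exposure and washout, through either a higher release rate per site or more functional synapses.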